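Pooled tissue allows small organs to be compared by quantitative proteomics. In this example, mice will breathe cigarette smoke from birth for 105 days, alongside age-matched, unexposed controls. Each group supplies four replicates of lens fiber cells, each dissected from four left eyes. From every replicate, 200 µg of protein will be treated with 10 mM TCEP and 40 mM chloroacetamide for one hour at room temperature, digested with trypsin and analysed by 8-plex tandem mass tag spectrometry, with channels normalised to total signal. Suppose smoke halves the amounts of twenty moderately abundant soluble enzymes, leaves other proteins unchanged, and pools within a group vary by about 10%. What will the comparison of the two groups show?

Your normalisation assumes that total signal means the same thing in both groups. In lens fibers that total is mostly crystallins, so a change in their amount or recovery would shift every other protein's apparent level. Under your supposition, however, they are unchanged. Even if the twenty enzymes together made up a generous 4% of the protein, halving them would raise everything else by only about 2% after normalisation, which is negligible beside a twofold fall.

An error that doesn't cancel is co-isolation. Unchanged peptides, especially from crystallins, can be fragmented alongside an enzyme peptide and add reporter signal to every channel, pulling its ratio towards one. As a rough illustration, if they supplied 20 to 30% of the control signal, a true ratio of 0.5 would read as 0.60 to 0.65. To erase the difference, they would have to supply most of the signal across most of an enzyme's peptides. That is unlikely for moderately abundant proteins, and fractionation or MS3 acquisition would reduce it further.

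A poor labelling reaction or instrument run could also cut the number of proteins identified. Nothing here makes that especially likely, and your reduction and alkylation conditions are standard. Because the eight samples run together, lost depth would affect both groups and remove the scarcest proteins first, while a badly labelled sample would stand out in the raw channel totals.

You should see all or nearly all of the twenty enzymes clearly reduced in the smoke group, at roughly 0.5 to 0.7 of control, with other proteins centred on one. With 10% variation and four pools per group, the standard error of each ratio is about 7%, so a halving is roughly ten standard errors on a log scale, and even a compressed ratio of 0.65 is about six. The comparison should recover the real change while somewhat understating its size.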